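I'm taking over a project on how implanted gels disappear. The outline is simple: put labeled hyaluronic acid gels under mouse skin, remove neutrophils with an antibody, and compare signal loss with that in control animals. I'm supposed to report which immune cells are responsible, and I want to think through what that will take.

The tempting inference is that an unchanged curve points to other cells. But for one cryogel and antibody regimen in young mice, degradation carries on with the blood almost cleared and over four-fifths of implant neutrophils gone, while loss of the oxidative burst nearly halts it. Perhaps the remainder are enough, or perhaps macrophages supply the oxidant. Whatever my gel and regimen, I have to look at the implant itself.

So I need local neutrophil counts from depleted and isotype mice, one day after implantation and when control gels are about half gone. Surface Ly6G will be masked, which means staining inside the cells. Even an apparently empty site needs confirmation with another marker across the whole degradation period.

With cells left over, I need two further experiments. Mice lacking gp91phox will show whether breakdown needs the oxidase. Irradiation followed by marrow replacement will show whether it waits for cells to return. Neither spares macrophages, so neither picks out neutrophils.

I'll add all three to the outline, and budget for lineage-specific gp91phox deletions before promising to name a cell.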